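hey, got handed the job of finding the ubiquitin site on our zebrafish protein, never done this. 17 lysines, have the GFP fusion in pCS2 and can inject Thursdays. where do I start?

Start by confirming that the protein is ubiquitinated, then narrow down the lysines. I'm assuming you care because it gets degraded. First check PhosphoSitePlus for ubiquitinated lysines in the human or mouse ortholog, and use an alignment and AlphaFold to see which of yours are conserved and exposed.

For your first Thursday, linearize with NotI (if it doesn't cut your insert), make capped SP6 mRNA, and inject about 100 pg at the one-cell stage with 50 pg of mCherry mRNA as a reference. Follow the green to red ratio at about 4, 8 and 24 hours in 20 embryos, with GFP alone as a control. Confirm by anti-GFP western on deyolked embryos, since cleaved GFP still glows.

The direct test is usually easier in HEK293T cells, where pCS2 also works. Cotransfect HA-ubiquitin, give 10 µM MG132 for four to six hours, and boil in 1% SDS to strip off binding partners. Dilute tenfold into buffer with 10 mM NEM, pull down GFP and blot for HA. You want a smear above your protein that GFP alone lacks.

Meanwhile, order lysine to arginine mutants: your best few candidates singly, three or four neighboring groups, and all 17 together. Compare them with wild type, then split whichever group stabilizes the protein or loses the smear. A group that still degrades doesn't rule out its lysines, because many changes in a folded domain can sometimes hide a stabilizing one, possibly by disturbing the fold. Retest those singly or in small sets, especially if the mutant is dim before degradation starts. Neighboring lysines often substitute for each other, so if only the full mutant works, add lysines back to it. If even that is still ubiquitinated, suspect GFP's own lysines or the N terminus, and try a lysine-free tag such as HA. The full mutant and add-backs risk the same masking, so check that mutants still localize and function normally.

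If you have a proteomics core, send a scaled-up pulldown for diGly mass spectrometry early. It can identify sites directly, and you then confirm them in embryos with just a few mutants.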